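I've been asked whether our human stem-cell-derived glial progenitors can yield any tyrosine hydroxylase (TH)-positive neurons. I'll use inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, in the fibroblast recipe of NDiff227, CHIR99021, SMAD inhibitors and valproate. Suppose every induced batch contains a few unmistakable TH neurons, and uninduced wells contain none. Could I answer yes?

Contaminating neurons are the obvious worry, but they would also appear in the uninduced wells.

I am also borrowing another cell type's conditions, which can make a capable candidate look weak. Here the penalty is real: glial progenitors reach roughly twelvefold higher TH efficiency in B27/Neurobasal with growth factors and doxycycline but no cocktail, whereas fibroblasts benefit from CHIR99021 and prefer an N2 base.

That would mislead me if I were estimating yield, ranking cell types or interpreting an absence. My question is only whether any form, and a better medium couldn't overturn that positive. I'll run the recipe as planned, stain for TH and the neuronal marker TAU at day 14, and, given that result, answer yes.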